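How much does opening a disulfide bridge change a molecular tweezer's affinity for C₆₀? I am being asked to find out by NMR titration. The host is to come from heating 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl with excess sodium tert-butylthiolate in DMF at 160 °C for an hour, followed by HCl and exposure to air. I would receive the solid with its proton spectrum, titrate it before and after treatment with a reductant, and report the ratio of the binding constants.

Before any titration, I must count the host's sulfurs by high-resolution MALDI. The bridged disulfide should be lighter than the precursor by 30.047 and the open dithiol by 28.031. If it is lighter by 62.019, I'm looking at 2,8-bis(corannulyl)dibenzothiophene.

That one-sulfur compound is the major product of the proposed preparation, at about 60% yield, and it has no S–S bond to open. I could titrate the same molecule twice, get a ratio near one, and wrongly conclude that the bridge has no effect on binding.

The accompanying spectrum won't protect me on its own, as the disulfide and dibenzothiophene share a coupling pattern and both lack SMe and SH peaks. I'll read it alongside the mass result to check that the ion represents the bulk solid and isn't a fragment.

If a sulfur is missing, I'll request a small batch made with gentler or briefer heating, an unproven fix that will need the same analysis. I'll book the titrations when I have a host with both sulfurs confirmed.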